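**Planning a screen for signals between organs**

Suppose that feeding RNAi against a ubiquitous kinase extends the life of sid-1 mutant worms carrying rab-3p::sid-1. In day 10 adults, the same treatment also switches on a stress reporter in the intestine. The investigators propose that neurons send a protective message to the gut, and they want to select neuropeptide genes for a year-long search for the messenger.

First establish that a messenger is needed. Transgenes driven by rab-3 can express intestinally from about adult day 5, and rab-3p::sid-1 can make the gut respond to RNAi. Both observations could therefore reflect kinase loss within the intestine. Evidence comes from few lines, so test for silencing of a constitutive gut reporter in your own aged animals, alongside unrescued mutants. Also knock down the kinase using nhx-2p::rde-1 rescue. If the gut is silenced and direct knockdown reproduces both effects, postpone the screen, because a neuronal role is possible but unproven.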